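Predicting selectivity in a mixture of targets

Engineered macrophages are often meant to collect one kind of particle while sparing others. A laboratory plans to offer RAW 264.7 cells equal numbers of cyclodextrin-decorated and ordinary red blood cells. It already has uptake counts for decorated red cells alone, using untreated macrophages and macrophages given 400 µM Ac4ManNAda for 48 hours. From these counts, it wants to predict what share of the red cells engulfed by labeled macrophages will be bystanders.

The prediction needs the labeled macrophages' own background uptake. Untreated cells cannot supply it, since adamantane labeling is a stimulus even where cyclodextrin is absent. CD11b climbs, and CD86 and F-actin reach about their lipopolysaccharide-induced levels, while nitric oxide stays at baseline. Such cells may eat more bystanders too.

Using a single labeled batch, measure uptake of decorated targets, D, and ordinary targets, P. For an equal mixture without strong competition:

Bystander share ≈ P / (D + P)

Substituting a lower, untreated background for P makes targeting look too clean. Only D − P reflects recognition, and preblocking decorated targets with amantadine should largely close that gap.

To explain the background, pretreat macrophages with amantadine or adamantanecarboxylic acid at up to 800 µM, ManNAc at 2 mM, or Ac4ManNAc at 400 µM. Compare their markers and ordinary-target uptake with vehicle. Soluble adamantanes should partly reproduce the activation, while ManNAc should not. The Ac4ManNAc outcome is unestablished, and the evidence is confined to this line. Check for endotoxin, and confirm the prediction in a real mixture.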